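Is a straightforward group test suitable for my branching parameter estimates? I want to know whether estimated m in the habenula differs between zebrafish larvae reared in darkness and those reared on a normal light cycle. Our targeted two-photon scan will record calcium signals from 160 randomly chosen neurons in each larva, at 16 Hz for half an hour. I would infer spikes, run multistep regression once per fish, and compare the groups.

Yes, go ahead. Trouble with neuron numbers arises when animals contribute different counts, because habenular estimates of m decline as cells are removed. You will have 160 in every larva, picked in the same way and recorded at the same rate. Whatever causes that decline, unequal counts cannot create a difference between your groups, and there is nothing further to match.

Sum all 160 cells per frame, fit the lagged regression slopes to b·m^k, and test the groups with one value per fish. Report the result as m estimated from 160 neurons.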